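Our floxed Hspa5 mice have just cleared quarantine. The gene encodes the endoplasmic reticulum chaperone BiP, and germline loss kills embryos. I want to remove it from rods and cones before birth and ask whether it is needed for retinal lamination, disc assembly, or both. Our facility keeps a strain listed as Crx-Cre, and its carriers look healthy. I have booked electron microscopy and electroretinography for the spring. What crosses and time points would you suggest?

Find out what that strain contains before pairing any mice. You need the 219-kb BAC-Crx-Cre, even if you must import it. The 12-kb promoter line would also delete Hspa5 in the retinal pigment epithelium (RPE) and parts of the brain. With an essential gene, that line can cause whorls and systemic disease where the BAC line gives a well-grown mouse with orderly layers but no outer segments. Your answer about lamination could therefore reverse with the driver, while electroretinograms look equally poor. Healthy carriers offer no reassurance, since they still make BiP.

This difference has not been established for Hspa5, so verify with a tdTomato cross that recombination includes photoreceptors and spares the RPE, and note any bipolar labeling. Next, mate Cre-positive flox/+ animals to flox/flox partners. With unlinked loci, expect a quarter knockouts and a quarter Cre-negative flox/flox controls.

Stain for BiP and examine layers and discs at postnatal day 9. Record near day 15 and repeat histology near day 17. If you see whorls, runting, or abnormal teeth, investigate deletion outside the neural retina.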